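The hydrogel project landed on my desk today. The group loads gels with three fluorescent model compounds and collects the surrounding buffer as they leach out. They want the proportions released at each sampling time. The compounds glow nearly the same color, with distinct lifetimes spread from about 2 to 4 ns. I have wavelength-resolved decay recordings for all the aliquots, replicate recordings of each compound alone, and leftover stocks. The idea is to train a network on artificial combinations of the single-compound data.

A change in spectrum multiplies a channel's whole decay, while a change in lifetime only alters how it falls away. A network can therefore latch onto spectra even when they barely differ. If I scale each recording by one number, slight spectral mismatches between aliquots and artificial sums could be read as composition. I might report a compound as trapped in the gel when it had actually escaped. My priority is to level the channels and discard the weak ones.

First I'll confirm that the standards were in release buffer, since the medium affects both lifetime and brightness. I'll remove background and retain 10 ns from each decay's peak, using 100 ps by 1 nm bins.

Dividing each standard by its concentration, with exposures matched, gives me P_k. From assorted replicates I'll build M = Σ f_k P_k, with the fractions covering every composition. Nothing gets leveled yet, because brighter compounds must contribute more light for my labels to be right.

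Next I'll plot fitted lifetime against wavelength and mark where the replicates fan out. Channels beyond those marks get excluded everywhere, since boosting them would mostly boost noise.

Now comes the essential step. Within each matrix, I'll run a smooth polynomial through the channel maxima to obtain A(λ), then take X(λ,t) = M(λ,t)/A(λ). Every decay should open close to 1. I'll flatten X and train, then send the aliquots through identical preprocessing.

Artificial test data can't tell me whether this helped, and the recipe rests on sparse evidence that doesn't separate leveling from trimming. I'll mix known ratios from the stocks and score both scalings, watching for disappearing compounds. Overlaying their spectra and channel lifetimes on the matching sums will show which feature carries over. If later compounds have clearly different colors or similar lifetimes, I'll keep the spectra in.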